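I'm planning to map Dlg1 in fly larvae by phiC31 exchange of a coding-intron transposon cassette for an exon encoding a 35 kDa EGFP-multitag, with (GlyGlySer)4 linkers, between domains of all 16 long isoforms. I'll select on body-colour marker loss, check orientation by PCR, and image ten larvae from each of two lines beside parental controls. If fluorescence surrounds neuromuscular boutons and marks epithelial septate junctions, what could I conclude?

PhiC31 swaps the cassette through its flanking attachment sites, so losing the body-colour marker identifies exchanges, and your PCR picks out the roughly half that face the right way. Provided the exon matches the intron's phase, it is spliced into the native transcripts. The fluorescence then comes from Dlg1 made under its own regulatory sequences, with all 16 long isoforms carrying the tag.

I do wonder about putting 35 kDa into the middle of a scaffold protein. That would matter if it broke a fold or blocked a contact needed for targeting. But Dlg1 is modular, your insertion lies between domains, and the flexible linkers give its neighbours room. EGFP's two ends also sit close together, which suits internal insertion. A seriously misfolded or mistargeted fusion should be faint, diffuse or aggregated, and would hardly concentrate at two different specialised junctions where Dlg1 normally works. With the pattern you describe, the tag is not a reason to doubt the map.

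So if both lines agree across their ten larvae and the parental controls lack that signal, you could conclude that the exon is spliced and translated, and that you have a good reporter of where the long isoforms reside. As a group, they localise to epithelial septate junctions and larval neuromuscular junctions. The halo around each bouton fits Dlg1's enrichment on the postsynaptic side, in the muscle's subsynaptic reticulum.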